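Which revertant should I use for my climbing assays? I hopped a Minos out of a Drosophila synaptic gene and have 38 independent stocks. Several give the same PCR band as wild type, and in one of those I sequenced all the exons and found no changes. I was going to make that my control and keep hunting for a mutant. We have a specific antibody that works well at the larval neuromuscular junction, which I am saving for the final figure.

Best answer: Get the antibody out now, because your intended control could be the mutant you want. Protein can disappear even when the transposon is gone and every exon is intact. The evidence for this is slim, but your stocks are easy to test.

Stain homozygous larvae from all 38 with positive and null controls, whatever their band sizes. Put any with reproducibly reduced signal over a deficiency to test complementation. For those that fail, read the complete locus, including introns, against the starting chromosome. A revertant qualifies as a control only once its staining and climbing prove normal.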